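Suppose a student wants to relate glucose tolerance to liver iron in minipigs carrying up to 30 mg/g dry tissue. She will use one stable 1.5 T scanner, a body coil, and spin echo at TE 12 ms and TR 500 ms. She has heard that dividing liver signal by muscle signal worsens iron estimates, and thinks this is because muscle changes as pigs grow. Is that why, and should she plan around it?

1. Does the division hurt?

Yes. On at least one such scanner, it weakens the fit to minipig biopsies at TE 12 ms, TR 300–1000 ms and up to 34 mg/g. Noisier iron estimates would blur any relationship with glucose tolerance.

2. Is growth responsible?

Possibly, but nobody has shown that. Random noise in muscle or position in the coil could also explain it.

3. What should she do?

Whatever the cause, she should regress ln(biopsy iron) on mean liver signal, confirm stability with a phantom, and carry those estimates into her glucose analysis.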